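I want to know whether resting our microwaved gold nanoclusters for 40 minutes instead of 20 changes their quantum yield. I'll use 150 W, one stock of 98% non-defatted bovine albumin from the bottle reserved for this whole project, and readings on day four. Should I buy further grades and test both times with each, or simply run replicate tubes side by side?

You are looking for a small difference with a biological reagent, and such reagents can vary in ways that imitate a treatment effect. Two amylase lots with the same labelled activity, for instance, can report very different amounts of indigestible starch in one flour.

With your clusters, albumin's bound fatty acids modestly raise the yield. Six palmitic acids per defatted protein add about a quarter, even just after synthesis. To imitate an effect of resting, though, the albumin would have to differ between tubes, and yours all draw on one stock.

Take the second way. You already have the preferred grade, pure and not defatted, so run your replicates and compare them on day four.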